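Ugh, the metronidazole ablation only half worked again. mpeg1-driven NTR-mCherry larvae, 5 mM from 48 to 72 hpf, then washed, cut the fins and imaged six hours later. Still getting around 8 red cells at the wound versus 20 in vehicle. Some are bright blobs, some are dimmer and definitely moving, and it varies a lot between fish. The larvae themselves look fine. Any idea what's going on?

Most likely you're underdosing, since 5 mM for 24 h is often marginal for the original nitroreductase. The dim, moving cells are probably survivors expressing too little enzyme, while the bright blobs are probably corpses or engulfed debris, where mCherry lingers. Your ablation may therefore be better than 8 versus 20 suggests.

Next time, use 10 mM, freshly and fully dissolved in E3 with 0.2% DMSO and kept dark. Treat dechorionated embryos from about 30 to 72 hpf, changing the solution daily. Keep the drug on after cutting, because washing out gives survivors and new macrophages six hours to recover. Include treated NTR-negative siblings to catch toxicity, and drop to 7.5 mM if they look unwell.

The next suspect is variable expression, especially with Gal4/UAS, which silences over generations. That would explain the spread between fish. Sort for bright, uniform larvae before treatment and breed from the parents that give the best clutches. Fully silenced macrophages will be invisible, so check a subset with mfap4 HCR.

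Some dim movers could also be neutrophils, which peak at the wound around six hours. The mpeg1:mCherry reporter can label some of them, though your NTR line may differ. Add an mpx probe to the HCR or cross to mpx:GFP, and leave red cells that are themselves mpx-positive out of both groups' counts.

To tell the other causes apart in one run, follow a dozen larvae individually, imaging before treatment, before cutting and six hours later, finishing with a 20 minute movie. Count only cells that crawl or change shape. Surviving macrophages in every fish point to dose, survivors mainly in initially dim fish point to expression, and a rebound in a washed group points to recovery.

If you still can't remove about 80 to 90%, switch to an NTR 2.0 line, which needs far less drug, or inject clodronate liposomes intravenously at 2 dpf for a quicker solution.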